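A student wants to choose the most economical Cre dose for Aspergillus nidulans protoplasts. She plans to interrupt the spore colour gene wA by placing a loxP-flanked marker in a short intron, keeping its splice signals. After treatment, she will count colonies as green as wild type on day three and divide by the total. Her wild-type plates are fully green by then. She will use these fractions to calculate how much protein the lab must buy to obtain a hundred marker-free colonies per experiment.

**1. Why might she order too much protein?**

Excision leaves a 34 bp loxP plus cloning remnants. In a short intron, this can substantially reduce gene function even with intact splice signals. True excisants may colour late or weakly, so her counts would understate the yield and inflate the order.

**2. What change matters most?**

She should insert the cassette about 7 bp upstream of a well-supported start codon, deleting nothing. It can switch the gene off there too, but its scar can be nearly harmless. She should use directly repeated sites, minimise remnants, avoid adding a start codon, and confirm that the purified transformant is white.

**3. What must she check before calculating?**

Evidence is sparse and varies between laboratories, so she must test recovery herself. PCR with two flanking primers and one cassette primer identifies excisants by their wild-type length plus scar. She should grow several beside wild type and parent from equal inocula, then set the day and threshold from colour onset and intensity. Colonies to screen then equal 100 divided by the excised fraction at each dose.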